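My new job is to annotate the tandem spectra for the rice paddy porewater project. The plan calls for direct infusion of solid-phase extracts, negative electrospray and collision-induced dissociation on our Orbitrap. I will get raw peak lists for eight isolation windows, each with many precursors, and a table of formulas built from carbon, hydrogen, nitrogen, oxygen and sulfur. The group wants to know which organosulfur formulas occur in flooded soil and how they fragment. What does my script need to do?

I could let each formula dictate its permitted losses, but then no formula could ever fail. In terrestrial dissolved organic matter, some precursors, particularly those assigned as CHOS, match losses containing P, Cl or F. There is little evidence so far and no established frequency, so I need to look in our own spectra. The essential thing is to match first and filter afterwards.

I'll begin by recalibrating on dependable losses such as CO₂ and H₂O. Peaks without formulas stay in.

Within each window, I'll subtract every product m/z from every precursor m/z. I'll match those differences at ±0.0002 Da against thousands of losses from negative-mode reference spectra, making sure that P, Cl and F are represented.

Next I'll compare the matched elements with each formula, taking the abundant, well-fragmented precursors first. Most should agree, with sulfur losses leading for CHOS and nitrogen losses for CHNO. Those shares vary a lot, so I won't reject a formula just for a low one.

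I also need to see whether precursors that hardly fragment get few or no matches. That would argue against wholesale coincidence, though it wouldn't vouch for any one match.

What if a precursor keeps contradicting its formula? It might hide an unresolved ion, it might be misassigned, or the matches might be accidental. Reassigning with P, Cl and F allowed is worth trying, as is a rerun at higher resolution. For chlorine, I'll look for the ³⁷Cl isotopologue with enough resolution to separate it from ³⁴S. Finding ³⁴S would support sulfur without ruling out a second ion.

In the final table, I'll keep formulas whose matches agree, making no claim of purity. Weak or unfragmented precursors with few matches go down as inconclusive. Those with recurring contradictions get marked uncertain, and I'll report no extra element until it is independently confirmed.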